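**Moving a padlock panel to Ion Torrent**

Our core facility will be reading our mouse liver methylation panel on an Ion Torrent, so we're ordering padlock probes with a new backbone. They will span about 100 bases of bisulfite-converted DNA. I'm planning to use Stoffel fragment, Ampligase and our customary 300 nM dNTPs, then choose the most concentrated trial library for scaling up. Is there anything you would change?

**Best answer:** Choose by sequencing, since empty circles also raise library concentration. Whichever instrument reads them, these captures can yield a smaller percentage of insert-containing reads with 500 nM dNTPs than with 5–50 nM. This isn't consistent from lab to lab, so try it on your liver DNA.

Make 50 nM, filled for 16 hours at 50 °C, your starting condition. Add 5, 300 and 500 nM, and duplicate everything. Downsample to the same read count and compare insert fraction and target coverage. Stay at 300 nM if it matches the best, and otherwise scale up the winner.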